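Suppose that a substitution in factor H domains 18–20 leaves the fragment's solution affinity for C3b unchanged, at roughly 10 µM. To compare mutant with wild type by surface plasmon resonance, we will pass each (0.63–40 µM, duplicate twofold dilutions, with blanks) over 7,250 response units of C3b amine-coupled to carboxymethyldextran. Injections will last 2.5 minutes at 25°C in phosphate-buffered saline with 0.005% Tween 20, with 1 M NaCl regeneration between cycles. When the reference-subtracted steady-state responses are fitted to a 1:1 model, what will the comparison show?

The fragment is about 21 kDa and C3b about 175 kDa, so 7,250 RU of C3b could bind at most roughly 870 RU. Amine coupling will obscure some sites, probably leaving a few hundred RU of capacity shared by both proteins. With a Kd of 10 µM, the series spans about 6% to 80% occupancy, enough curvature to fit both affinity and maximum response.

Such a dense surface raises the question of whether delivery can keep up with binding. It holds at most about 40 fmol of sites per square millimetre, while typical flow can deliver roughly 100 fmol per square millimetre per second at 10 µM. Equilibration should therefore take seconds, even at the lowest concentration, against a 150-second injection. Transport and rebinding could distort rate constants but will not shift the plateaus. Rapid dissociation also leaves little for the salt wash to remove.

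Domain 20 binds polyanions, so a substitution that changes charge could alter attraction to the carboxymethyldextran. However, physiological salt screens charges over about 0.8 nm, coupling consumes some carboxylates, and the reference removes most direct matrix binding along with the bulk signal. A modest residual bias is possible, but nothing given suggests a severalfold shift.

The comparison should show closely overlapping binding curves, with similar maximum responses and fitted Kd values of roughly 10 µM for both proteins. Heterogeneous coupling may move both values somewhat from the solution figure, but mutant and wild type should show essentially the same affinity.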